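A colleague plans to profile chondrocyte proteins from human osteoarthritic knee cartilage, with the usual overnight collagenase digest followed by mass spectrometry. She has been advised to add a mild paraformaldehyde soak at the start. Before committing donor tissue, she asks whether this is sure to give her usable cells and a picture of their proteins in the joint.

Without the soak, her cells will change their expression during digestion, leaving the stress protein HMOX1 around a hundredfold higher than in cells fixed first.

Yes, she will get usable cells. Lightly fixed cartilage releases them, and they yield some 7,000 proteins. The picture of the joint is approximate, since whether fixed cells leak protein during digestion remains untested.

She should fix the fragments in 0.1% paraformaldehyde at 4°C for 2 hours, rinse with PBS, digest as planned, and confirm her main findings in tissue that was never digested.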